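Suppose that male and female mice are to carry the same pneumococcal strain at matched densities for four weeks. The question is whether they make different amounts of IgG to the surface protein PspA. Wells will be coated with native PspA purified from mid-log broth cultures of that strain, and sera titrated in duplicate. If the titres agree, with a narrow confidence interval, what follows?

Too few animals is the customary objection to a negative result, but the narrow interval answers it.

The antigen's origin might also give pause, because it comes from cells cultured unlike those in the host. Changing how cells grow changes the proportions of their proteins, so a crude extract may be short of important targets. This is probably why carriage sera react more weakly with broth lysate than with biofilm lysate from a strong biofilm former, and why a null result with lysate calls for both coatings.

For that problem to arise, however, the culture must determine how much of each target reaches the well. Here the experimenter determines it, by coating a fixed amount of the one protein in question. Its abundance in broth affects only the purification yield. Purified antigen is the proper tool for an antigen-specific question, so run the assay as designed and conclude that the sexes have similar anti-PspA IgG titres, within the limits of the interval.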